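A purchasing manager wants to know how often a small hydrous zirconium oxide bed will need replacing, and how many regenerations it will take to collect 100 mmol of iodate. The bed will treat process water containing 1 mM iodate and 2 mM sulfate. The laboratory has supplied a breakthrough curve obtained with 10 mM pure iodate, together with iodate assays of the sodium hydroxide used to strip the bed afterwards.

Both answers depend on how much iodate leaves the bed in each service cycle, so begin with its mass balance.

An effluent fraction of volume ΔV enters at concentration C₀ and leaves at C, depositing (C₀ − C)ΔV. For sorbent mass m, uptake is therefore q = Σ(C₀ − C)ΔV/m. Stripping releases an amount s per gram, leaving r = q − s. Recovery is R = s/q = 1 − r/q.

Both q and r depend on the loading solution. Concentrated pure iodate gives an uptake near 1 mmol/g, of which roughly a sixth resists alkali. A dilute feed containing sulfate gives only about 0.1–0.4 mmol/g, but usually leaves almost no residue. Sulfate may block the irreversible sites, although its effect has not been separated from that of dilution.

Reusing the laboratory's r/q would thus understate the yield. Reusing r itself is worse, because it can equal the whole service uptake. The equation would then give R near zero, and the manager would budget for discarding a bed that strips cleanly.

Obtain the proper inputs as follows.

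1. Load fresh oxide with the process water at its usual pH until the effluent settles at C₀. Calculate q, keeping negative terms, since sulfate can push bound iodate back out.
2. Rinse briefly and strip with 0.1 M NaOH until release is negligible. Sum concentration times volume over the eluate fractions and divide by m to obtain s.
3. Confirm any gap between q and s by assaying iodine on the solid.
4. Rinse and pass 0.1 M HCl until inlet and outlet pH agree.
5. Repeat several times, keeping the possibly lower first recovery separate.

Each later cycle yields ms, so collecting 100 mmol takes about N = 100/(ms) cycles, with m in grams and s in mmol/g. Base replacement on a measured decline in service uptake. A few stable cycles cannot establish a lifetime, so keep tracking q.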